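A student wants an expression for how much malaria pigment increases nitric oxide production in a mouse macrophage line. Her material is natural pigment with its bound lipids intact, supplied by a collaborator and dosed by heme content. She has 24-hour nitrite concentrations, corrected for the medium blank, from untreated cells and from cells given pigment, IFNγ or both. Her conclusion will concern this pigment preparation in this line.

Released nitric oxide accumulates partly as nitrite. Let IFNγ alone yield concentration N. If pigment multiplies production by F, the combined treatment yields P = F × N, so F = P/N.

With a synthetic substitute, F also reflects the synthesis. It can be about three for aggregated nanocrystals and two for an equal mass of parasite-sized crystals, and neither need match natural pigment. Here the cells received natural pigment itself, so no substitution error enters. She should calculate P/N for each experiment, check the pigment-only control, and report the average with its uncertainty.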